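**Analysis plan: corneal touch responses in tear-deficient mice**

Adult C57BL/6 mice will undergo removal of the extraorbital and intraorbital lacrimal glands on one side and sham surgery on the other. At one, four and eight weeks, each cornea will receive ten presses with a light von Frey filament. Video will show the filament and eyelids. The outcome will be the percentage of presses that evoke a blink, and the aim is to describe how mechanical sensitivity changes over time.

A quick tally of all blinks around each touch could report hypersensitivity in an eye that responds less to pressure. This happens in male Wistar rats one week after the same operation. Their dry eyes blink less than sham eyes during the press but often blink just after it, when sham eyes rarely do. It isn't established in mice, so we will check for it as follows.

1. We will fix one hold duration and one release window before the main sessions, trying pilot videos as a guide.
2. For each press, the scorer will enter separately whether a blink occurred during pressure and whether one occurred in the release window.
3. For each eye and week, we will calculate the percentage of presses with a pressure blink, a release blink and either. A press with both counts once in this last, pooled score.
4. We will compare release blinking with blinking in unstimulated windows of equal length, because dry eyes may simply be blinking more often.
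5. At every time point, we will estimate the within-mouse difference between dry and sham eyes, with a confidence interval, for both the pressure and pooled scores.

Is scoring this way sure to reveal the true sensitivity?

No. It shows whether the conclusion depends on which blinks are counted, but neither score is established as the true measure. In rats, the fall in pressure blinks coincides with a loss of epithelial nerves. That might mean reduced sensation, or the response might be delayed until after release. We will therefore describe release blinks by their timing and assign them no cause.

For weeks when the two comparisons agree, we will state the scoring rule and draw the shared conclusion. For weeks when they disagree, we will report both and make no claim of hypersensitivity that rests only on the pooled score.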